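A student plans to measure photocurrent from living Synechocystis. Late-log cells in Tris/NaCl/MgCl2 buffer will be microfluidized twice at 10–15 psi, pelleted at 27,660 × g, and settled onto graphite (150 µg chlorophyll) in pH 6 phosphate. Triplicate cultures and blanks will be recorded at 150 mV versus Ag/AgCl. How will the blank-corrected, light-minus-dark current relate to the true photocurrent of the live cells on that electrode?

Let's start with what actually lands on the graphite. Microfluidizers are often used to break cells, so we should ask whether we are depositing live cyanobacteria or fragments. It matters because a 27,660 × g spin would collect large thylakoid fragments too, and these contain chlorophyll and can give photocurrent. With their electron carriers exposed, even a minority of broken cells could contribute disproportionately.

Now we put a size on the shear. A pressure of 10–15 psi is about one atmosphere, whereas efficient breakage of these small, tough-walled cells usually takes roughly 20,000 psi, often over several passes. We are about a thousandfold short. Even if the figure is the air supply to an intensifier pump, we would have roughly a few thousand psi, still well below usual disruption conditions. We might separate clumps and loosen surface material, but substantial rupture is unlikely. A supernatant free of blue phycocyanin would be an easy confirmation. The spin itself and a short stay at pH 6 should also be tolerated.

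Next we ask whether light changes the current for some nonbiological reason. Graphite can give a small response through warming, and a green cell layer absorbs light differently from a blank. But at a mild 150 mV, with no added mediator, there is little background current for warming to modulate. Subtracting the dark current removes the steady baseline, including respiration's dark contribution, and the illuminated blank removes most of the electrode's own response. Any remainder should be small under ordinary illumination.

So we expect the blank-corrected, light-minus-dark current to be a good estimate of the live cells' true photocurrent, with no substantial bias in either direction. It describes these gently treated cells at this loading, pH and potential, which is the quantity the student is after.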